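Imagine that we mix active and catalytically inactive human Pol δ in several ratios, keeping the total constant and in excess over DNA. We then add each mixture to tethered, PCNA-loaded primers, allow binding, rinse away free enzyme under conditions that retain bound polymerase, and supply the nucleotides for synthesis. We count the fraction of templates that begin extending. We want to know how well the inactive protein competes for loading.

We can read this as an ordinary competition experiment. You would need more care if you challenged a polymerase already working at a fork and asked whether it had been driven off. There, reduced synthesis might only mean that the inactive protein moved in after a natural departure. But look at our order of addition. Both proteins meet the DNA together, and we are asking which one ends up loaded.

So count the templates that start at each ratio, and divide that fraction by the fraction that starts with active enzyme alone. Call the result f. If A and D are the active and inactive concentrations, equal competition gives f = A/(A + D). An equal mixture should then give half as many starts.

More generally, fit f = A/(A + rD), where r expresses how effectively the inactive protein loads relative to the active one. A value below one makes it the weaker competitor, and a value above one makes it the stronger. Fit your ratios together and report r.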